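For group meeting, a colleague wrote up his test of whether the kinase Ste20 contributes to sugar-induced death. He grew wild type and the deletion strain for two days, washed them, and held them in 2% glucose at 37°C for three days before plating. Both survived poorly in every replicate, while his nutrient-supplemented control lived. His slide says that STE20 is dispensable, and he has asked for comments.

The slide overreaches, because these plates show only that protection was undetected at 2% glucose. Roughly a tenth as much sugar kills equally well, yet can reveal nearly thousandfold protection from a deletion. His supplemented control cannot rule this out, since strong rescuers may work regardless.

He should find the smallest glucose concentration that kills wild type maximally while leaving countable colonies, or start with 10 mM. He should then compare mutant-to-wild-type survival ratios there and at 2%, with confidence intervals. A benefit only in low glucose would mean a dose-dependent role.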